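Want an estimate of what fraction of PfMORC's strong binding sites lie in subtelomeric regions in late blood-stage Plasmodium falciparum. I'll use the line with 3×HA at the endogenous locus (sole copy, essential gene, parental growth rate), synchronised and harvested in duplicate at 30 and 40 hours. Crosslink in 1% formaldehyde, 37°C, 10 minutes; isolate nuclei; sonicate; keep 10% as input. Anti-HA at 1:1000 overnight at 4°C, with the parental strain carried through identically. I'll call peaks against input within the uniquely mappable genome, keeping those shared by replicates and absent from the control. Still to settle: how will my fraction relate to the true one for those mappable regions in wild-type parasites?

Could the tag move PfMORC or skew which sites are recovered? It adds only about 30 residues, and expression remains under the native promoter. The tagged protein is also the only copy of something essential, so a substantial loss of normal targeting would be unlikely to leave growth at the parental rate. Shifting my fraction appreciably would take a gain or loss of many strong sites specifically in one region, and nothing here suggests that. The parental control removes antibody cross-reactivity, input accounts for uneven shearing and copy number, and both fractions refer to the same mappable sequence. My fraction should therefore be close to the true wild-type one at each time point.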